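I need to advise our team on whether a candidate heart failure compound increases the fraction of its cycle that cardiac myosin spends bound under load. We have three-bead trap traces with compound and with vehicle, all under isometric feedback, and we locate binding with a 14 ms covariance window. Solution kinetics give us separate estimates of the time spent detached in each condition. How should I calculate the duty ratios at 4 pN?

Use duty ratio = t_on/(t_on + t_off), but first make sure t_on describes whole attachments. In feedback recordings, fleeting covariance increases can mimic release, even if you demand complete recovery to the unbound value. This cuts long attachments most often, so it could mask a compound that prolongs binding. Excluding brief events will not recover the lost time.

1. Keep every candidate initially. Fuse successive ones when less than 28 ms (twice your window) separates them and force on the feedback-steered bead has not returned to the local unbound baseline. If either requirement fails, leave them apart.
2. With fusion complete, exclude events below 28 ms.
3. Average each event's force without its outer 2 ms at either end, and subtract the baseline once force has relaxed after final release.
4. Fit detachment rate against force, allowing for the 28 ms cutoff, and take t_on = 1/k at 4 pN.

Check visually that load spans the fused gaps, and give the fraction fused in each condition. Because the gap limit has not been optimized, recalculate both duty ratios with different limits and without fusion before advising your team.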